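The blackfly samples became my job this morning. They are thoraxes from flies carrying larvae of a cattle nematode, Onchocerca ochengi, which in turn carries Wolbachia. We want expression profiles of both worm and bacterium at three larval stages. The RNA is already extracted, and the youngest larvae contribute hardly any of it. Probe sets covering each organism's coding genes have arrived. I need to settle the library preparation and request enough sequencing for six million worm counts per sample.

My reads will come from whatever survives the capture washes, and that can include plenty I never baited. Wolbachia may come out around 90% coding from total RNA, but that does not predict the worm. There I should anticipate abundant multimapping rRNA and only 20-30% of mapped reads counting, with the youngest larvae worst.

So I will split the extracts, capturing Wolbachia from total RNA libraries and the worm from poly(A)-selected ones, where about half should count.

For depth, I divide six million by the worm-mapped fraction and then by the coding fraction. Guessing 0.55 and 0.45 for the youngest stage gives about 24 million reads. Without selection, guesses of 0.25 and 0.20 give 120 million. Duplicates will push both up. I would accept that cost only if there were too little RNA to divide.

Experience elsewhere is mixed, so I need my own numbers. I will pilot the sample with the least worm, map to fly, worm and Wolbachia at once, keep multimappers to expose rRNA, and revise the request from the measured fractions.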